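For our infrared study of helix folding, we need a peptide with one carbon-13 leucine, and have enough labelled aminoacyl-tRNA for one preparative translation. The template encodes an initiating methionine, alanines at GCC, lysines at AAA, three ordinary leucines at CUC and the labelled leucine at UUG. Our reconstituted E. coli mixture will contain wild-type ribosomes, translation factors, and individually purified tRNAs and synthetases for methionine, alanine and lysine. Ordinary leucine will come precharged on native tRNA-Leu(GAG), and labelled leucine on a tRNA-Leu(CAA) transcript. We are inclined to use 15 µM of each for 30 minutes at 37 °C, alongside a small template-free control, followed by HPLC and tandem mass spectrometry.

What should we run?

The equal tRNA concentrations are the weak point. With no leucyl-tRNA synthetase present, each leucine tRNA delivers once, and every peptide consumes three ordinary leucines for one labelled leucine. Your 15 µM of ordinary leucyl-tRNA therefore supports at most 5 µM of full-length peptide, capturing only a third of the label. The rest would remain unused, hydrolyse or end up in chains stalled at CUC. Because unfinished chains also consume ordinary leucine, the real yield could be lower still.

Scrambling of the label worries me much less. Leucine released by hydrolysis has no efficient way back onto a tRNA, since the three synthetases present discriminate against it, and individually purified components should carry little contaminating activity. Cross-reading is also unlikely, as each leucine anticodon lacks standard pairing at both the first and third positions of the other's codon. Adding leucyl-tRNA synthetase and ordinary leucine to solve the shortage would spoil this separation, because the enzyme would recharge the spent CAA transcript and put unlabelled residues at your infrared site.

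Supplying more precharged ordinary tRNA avoids that problem, although it increases competition for EF-Tu. Any labelled tRNA left unbound risks losing much of its leucine during thirty minutes at 37 °C. I cannot predict that loss from the details given, and the template-free control will say nothing about yield.

Keep the labelled tRNA at 15 µM and raise the ordinary leucyl-tRNA to about 50 µM, both counted as charged material, with enough EF-Tu·GTP to bind the whole aminoacyl-tRNA pool. Rehearse that mixture in a few microlitres using CAA transcript charged with unlabelled leucine. Once it gives mainly full-length peptide at a yield sufficient for your spectra, commit the labelled stock to the thirty-minute reaction, with the control, HPLC and tandem mass spectrometry as planned.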